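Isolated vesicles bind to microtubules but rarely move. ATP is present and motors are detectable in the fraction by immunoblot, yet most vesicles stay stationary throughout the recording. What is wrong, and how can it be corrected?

The likeliest problem is that the vesicles are held by inactive motors bound in rigor, through either damage during isolation or too little usable ATP. A blot shows that motors are present, but says nothing about their activity.

Fix the nucleotide supply first, because it is easiest. Vesicle fractions contain ATPases that can quickly deplete a small chamber. Use fresh, neutralized ATP at 1 to 2 mM, with 4 to 5 mM magnesium, 10 mM creatine phosphate and about 0.1 mg/ml creatine kinase. If flowing this in starts movement, you have your answer. To protect the motors, isolate quickly in the cold with protease inhibitors and 1 mM DTT, collect vesicles on a sucrose cushion rather than pelleting hard, and image within a few hours.

Next, consider nonspecific sticking. If vesicles also sit on bare glass, block with about 1 mg/ml casein or use PEG-coated coverslips. If they stick only to microtubules, try adding 25 to 50 mM potassium acetate to weaken electrostatic tethering. Release by salt but not ATP favors this explanation.

Third, the motors may be intact but missing activators. Mammalian dynein needs dynactin and a cargo adaptor for long runs, and kinesin-1 is autoinhibited. Blot for p150Glued and the relevant adaptor, wash more gently, and add back high-speed cytosol at a few mg/ml, with GTP. Rescue by cytosol points to a lost factor.

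The quickest way to separate assay faults from prep faults is to run active kinesin, on beads or in a gliding assay, with the same buffer and microtubules. If that fails, correct the assay. If it works, test crude postnuclear supernatant and each purification step to find where motility disappears, and fall back on the last fraction that moves.

Record at 30 to 37 °C for mammalian vesicles, with low illumination and an oxygen scavenger. Even good preparations often have only a minority moving, so score the motile fraction and check kymographs for short runs.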